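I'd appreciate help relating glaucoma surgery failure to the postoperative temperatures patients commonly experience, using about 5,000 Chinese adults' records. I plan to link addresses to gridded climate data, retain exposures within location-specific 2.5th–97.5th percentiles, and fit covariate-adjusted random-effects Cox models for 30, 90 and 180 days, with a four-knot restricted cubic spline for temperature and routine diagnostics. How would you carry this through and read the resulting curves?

Splines need enough events across the exposure range, and trimming does remove information about extremes. Your question concerns commonly experienced temperatures, though, and selecting on exposure does not itself bias the conditional hazard within the retained range. Losing about 5% of patients may shift the knots and widen the ends, but is unlikely to reshape the centre. An untrimmed fit will check that.

Cox models also assume that exposure is known at each event time. A completed 180-day mean would include weather after an early failure, while averaging only up to failure would compare unequal windows. Use running means updated for everyone at risk, or start follow-up at the end of each window among those still failure-free.

I would link addresses to daily temperatures, calculate each window's means and apply your location-specific limits to those means. Fit a hospital or location random effect, with clinical covariates, season and operation year. Place knots at the 5th, 35th, 65th and 95th percentiles, check proportional hazards, and plot hazard ratios against the median temperature with confidence bands, reporting overall and nonlinearity tests.

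Your plan should then answer your question. A rising curve means more failure with warmer conditions, a falling one means more with cooler conditions, and a U shape suggests an intermediate optimum only if both arms are well supported. Read these as adjusted associations with outdoor temperature within the retained range. The three windows overlap, so their agreement is not independent confirmation, and none describes extreme exposures.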